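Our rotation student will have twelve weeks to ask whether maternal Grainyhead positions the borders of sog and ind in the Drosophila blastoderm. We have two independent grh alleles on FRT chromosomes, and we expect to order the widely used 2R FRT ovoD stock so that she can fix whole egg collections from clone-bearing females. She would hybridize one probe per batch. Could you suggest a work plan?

Order FRT42D GFP, with maternal expression, and base the project on that. The widely used 2R ovoD chromosome is zygotically lethal over grh alleles, so she could spend weeks on stocks and have no clone-bearing females.

She should first combine each allele, on FRT42D, with hs-FLP and cross it to the GFP line. After heat-shocking the larvae, she should cage the grh/GFP daughters with wild-type males, which suits a purely maternal question. Whole collections can't go straight into fixative, because they include green embryos from heterozygous germlines. She must pick the non-green ones first, since those derive from mutant clones. With so few to spare, she should detect sog and ind together in different colors.

If you want to confirm the incompatibility, cross balanced ovoD males to each balanced allele and to a balanced FRT line with normal grh, omitting heat shock. Score about 100 adults apiece. A viable combination gives roughly a third without the balancer, and you should expect that class only in the control. Start the GFP crosses in her first week.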